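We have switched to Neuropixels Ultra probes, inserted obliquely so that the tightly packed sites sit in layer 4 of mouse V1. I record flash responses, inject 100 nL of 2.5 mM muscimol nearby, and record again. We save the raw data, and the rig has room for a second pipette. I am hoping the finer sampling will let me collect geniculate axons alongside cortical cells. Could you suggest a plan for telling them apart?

Plan for your axons to slow down considerably. Cortical muscimol can leave them with only about a fifth of their baseline rate, so a search for unaffected units could come back empty. What distinguishes them is that they still fire when the cells around them have all but stopped. Finer sampling does not change that.

Be lenient at curation. Low amplitude, several peaks, a large footprint or the sorter's multiunit label should not by itself eliminate anything.

For each cluster, average the raw spike band over every site, using as many as 50,000 events. Correct for staggered channel sampling and inspect several milliseconds on a scale saturating near 5 µV. Look for a fast spike and then a slower peak lasting beyond 1 ms. Its extent should exceed ten Neuropixels 1.0 channels, or roughly 100 µm, so measure distance on your probe and allow for the array cutting off the footprint. Spike narrowness is insufficient.

Make sure the surrounding neurons really are nearly silent, repeating the injection if necessary, and set aside units that changed shape. Then list each remaining rate and divide it by baseline. Local cells typically hold on to a couple of percent, and axons about ten times that. Compare neighbors within a session, because variation is large, no threshold has been validated, and fast-spiking interneurons lack their own reference values.

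Treat units with the slow peak and persistent spiking as putative axons, and leave those with conflicting signs undecided. Use your second pipette to deliver 100 nL of 100 µM tetrodotoxin to the geniculate after the muscimol block. Disappearance of their last spikes is your confirmation.

Concentration around layer 4 and steadier responses, measured as lower count variance divided by mean, add support. Corticocortical axons are less plausible because they are barely detectable.

Your angle may yield fewer axons than a tangential track, and other groups' experience is mixed. Test the criteria against thalamic silencing in your first animals.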